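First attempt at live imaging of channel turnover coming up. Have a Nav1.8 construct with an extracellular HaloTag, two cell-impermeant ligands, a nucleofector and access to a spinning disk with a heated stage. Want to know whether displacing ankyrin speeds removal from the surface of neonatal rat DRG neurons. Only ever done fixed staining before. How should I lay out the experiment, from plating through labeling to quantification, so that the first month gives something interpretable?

I'd run a two-color pulse-chase, measuring loss of the first label from the surface, and spend the first two weeks establishing labeling and baseline turnover before comparing treatments.

Nucleofect freshly dissociated neurons, starting with 0.5 to 1 million cells and 2 to 3 µg of endotoxin-free plasmid, plus a little GFP to find them. Plate densely on poly-D-lysine and laminin in glass-bottom dishes with NGF, and image at days 3 to 5. Expect few transfected cells and dim signal.

Label with the brighter, preferably far-red ligand at about 100 nM for 15 to 30 minutes at 37°C, then wash thoroughly. On a spare dish, apply the second ligand immediately. Little labeling confirms saturation, while untransfected cells give you background. In the experiment, add a fast-acting displacing agent or its inactive control after washing, so both groups start alike. A slow-acting peptide needs pretreatment, about 24 hours. Apply the second ligand at the end to reveal newly inserted channels.

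Make the main comparison in sensitized neurons, with a smaller resting pair, because displacing ankyrin may do little at rest. Give 250 µM 8-Br-cAMP for 30 minutes just before labeling, and keep it present throughout, since sensitization may fade. Ankyrin probably retains the extra channels that cAMP sends to the surface, but that mechanism is uncertain, so check during your pilot that stimulation raises surface labeling.

Use phenol-red-free medium, HEPES-buffered if you lack CO2, and let the stage equilibrate for 30 minutes. With a 60x oil objective, focus lock and low laser power, take short stacks every 20 to 30 minutes for 4 to 6 hours, then adjust to the decay you see. Image some fields only at the start and end to assess bleaching. If cells deteriorate or turnover is slow, keep sister dishes in the incubator and fix at 0, 4, 8 and 24 hours.

The main trap is that internalized channels stay fluorescent, so total intensity doesn't measure surface removal. Quantify a thin rim at the soma's equator, excluding vesicles, subtract background and normalize to time zero. Confocal imaging cannot separate membrane from vesicles in thin axons, so confirm with sister dishes stained live, unpermeabilized, with an antibody against the tag for total surface channel.

In weeks three and four, aim for ten cells per condition in each of three preps, analyzed blind, comparing decay rates by prep. Verify ankyrin displacement separately, for example by proximity ligation, so a negative result means something.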